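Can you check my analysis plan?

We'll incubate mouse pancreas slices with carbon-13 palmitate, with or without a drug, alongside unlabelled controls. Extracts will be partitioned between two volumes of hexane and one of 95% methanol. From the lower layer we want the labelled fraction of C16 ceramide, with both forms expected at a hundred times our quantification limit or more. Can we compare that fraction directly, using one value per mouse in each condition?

Natural carbon-13 might seem a problem, but your unlabelled controls supply that correction.

The partition resembles other cleanups that carry off analyte and depress totals, as rinsing salt from soil minerals strips out some of their carbon. It will take ceramide too. Compared with anhydrous methanol, 2% water costs about a quarter of the signal, and your 5% more than half.

To bias your answer, though, it would have to treat the labelled and unlabelled forms differently, or leave too little to measure. Carbon-13 versions of one molecule partition essentially identically, so the loss cancels in the fraction, and your signal has ample room to fall. Keep the preparation, calculate labelled over labelled plus unlabelled, and compare conditions paired by mouse.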